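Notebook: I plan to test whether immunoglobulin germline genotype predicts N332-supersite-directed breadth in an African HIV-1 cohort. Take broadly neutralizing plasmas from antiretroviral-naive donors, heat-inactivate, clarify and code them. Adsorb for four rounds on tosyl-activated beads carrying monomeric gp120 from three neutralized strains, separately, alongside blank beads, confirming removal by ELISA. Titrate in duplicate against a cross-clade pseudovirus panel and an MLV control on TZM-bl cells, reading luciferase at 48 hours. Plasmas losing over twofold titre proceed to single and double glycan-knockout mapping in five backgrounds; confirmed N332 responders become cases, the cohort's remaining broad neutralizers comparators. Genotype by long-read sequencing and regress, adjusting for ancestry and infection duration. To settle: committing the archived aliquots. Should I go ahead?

Consider an N332-directed antibody passing through this workflow. It matured against envelope trimers on the donor's virus, and we now offer it monomeric gp120 from other strains, covalently attached to beads. Many antibodies of this class will bind, because the glycan patch and V3 base are present on the monomer. Others depend on the trimer's conformation or glycan processing and may stay in solution through all four rounds, though results on this are mixed between laboratories. Choosing neutralized strains shows that the plasma recognizes their trimers, but does not guarantee that the responsible antibodies recognize their monomers.

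The ELISA would not warn us, since it confirms removal only of antibodies that bind gp120. A plasma could pass that check, retain its titre and never reach glycan mapping. The same could happen if we remove its N332 antibodies but a second specificity sustains neutralization across much of the panel.

That donor then becomes a comparator without ever being tested for N332 dependence. Random misses would weaken our association. If germline alleles influence how antibodies engage the supersite, the misses could track genotype, and we would partly be studying monomer binding.

The remaining steps look sound. IgG generally tolerates standard heat inactivation, and blank beads account for dilution and nonspecific loss. Antiretroviral-naive donors and the MLV control address drug activity and toxicity. Single and double knockouts in five backgrounds reduce the chance that neighbouring glycans conceal dependence, while long reads suit the duplicated immunoglobulin loci.

I would commit the aliquots after one change: we run glycan-knockout mapping on unadsorbed plasma from every broad neutralizer and define both cases and comparators from those results, leaving adsorption as supporting characterization where volume allows. I am fairly sure the current filter risks misclassification, although it may affect only a minority of donors. With broad neutralizers scarce, even a few could distort the association.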